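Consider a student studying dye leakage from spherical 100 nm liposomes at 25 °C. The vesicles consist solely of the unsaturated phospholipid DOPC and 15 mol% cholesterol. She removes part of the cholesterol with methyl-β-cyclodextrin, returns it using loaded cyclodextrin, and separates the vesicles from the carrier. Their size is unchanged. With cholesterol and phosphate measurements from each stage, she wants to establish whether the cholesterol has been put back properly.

Calculate the mole fraction x = C/(C + P), where C and P are moles of cholesterol and phospholipid. An extract averages over the membrane, so x equals the sum of each region's cholesterol fraction weighted by its share of the lipid. In red cells, that average can recover while rim domains stay missing, which makes live imaging necessary. This DOPC mixture, however, forms one uniform fluid phase. The sum has a single term, so local composition equals x. Accept the add-back if x matches its starting value within assay error.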